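How much I find in a place depends on what leaves as well as what arrives. Two things I've been reading bring this home.

Regulatory T cells restrain other T cells, yet on a given day a mouse lymph node can contain more responding cells when the regulators are present. Probably the responders are being held there, while those in control animals move on. Suppression then looks like stimulation.

At mended DNA breaks in yeast, newly delivered histone proteins bear a chemical tag, but the tag's level can stay flat throughout delivery. Sirtuin enzymes probably wipe it away before it builds up, making active rebuilding look idle. Neither count reveals input without knowledge of the exit.

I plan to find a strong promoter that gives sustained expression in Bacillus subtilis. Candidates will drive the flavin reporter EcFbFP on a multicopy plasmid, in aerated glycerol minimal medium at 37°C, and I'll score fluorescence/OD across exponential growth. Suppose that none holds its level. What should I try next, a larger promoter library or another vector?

Either choice would blame the input on the evidence of a stock. My cells correspond to the node or the break, and reporter molecules to the things passing through. If they vanish quickly, as the yeast tag seems to, I would reject good promoters and then do so again with the next library.

I should try another reporter first. In E. coli, strong expression of EcFbFP or PpFbFP in minimal medium, glycerol above all, produces falling fluorescence/OD from a steady promoter. Degradation is one cause, and inadequate flavin may be another, so blocking removal alone might not cure it. For Bacillus this remains a hypothesis. I'll put iLOV and GFP separately behind one candidate, keeping vector and conditions unchanged. If both stay level while EcFbFP falls, I'll rescreen with iLOV. Only if GFP falls too will I pursue the promoter.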